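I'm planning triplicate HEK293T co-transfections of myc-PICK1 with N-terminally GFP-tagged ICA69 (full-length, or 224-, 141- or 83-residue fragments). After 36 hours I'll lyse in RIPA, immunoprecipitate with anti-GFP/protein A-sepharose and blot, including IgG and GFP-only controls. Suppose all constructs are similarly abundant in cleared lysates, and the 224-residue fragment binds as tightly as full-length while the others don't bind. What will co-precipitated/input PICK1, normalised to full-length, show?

The fraction of input PICK1 recovered depends on how much GFP-tagged bait reaches the beads and how well that bait holds PICK1 through lysis and washing. With similar bait abundance and equal binding, full-length ICA69 and the 224-residue fragment should bring down about the same fraction. Dividing by input allows for modest differences in myc-PICK1 expression between transfections.

That ratio doesn't correct for bait capture, so could the antibody favour some constructs? It would require the attached ICA69 sequence to hide GFP substantially in one fusion but not another. Here every construct carries the same independently folding GFP at the same terminus, and all are similarly abundant in the soluble lysate. Capture should therefore be comparable, and small differences would not turn a strong binder into an apparent non-binder or make a non-binder recover PICK1.

The two shorter fragments will be precipitated too, but will carry only the PICK1 that sticks nonspecifically, which the IgG and GFP-only lanes measure. Triplicate blots will show some scatter, so the two binding constructs need not give identical numbers.

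Expect full-length ICA69 to be 1 by definition, the 224-residue fragment to be about 1, and the 141- and 83-residue fragments to be near 0, level with the IgG and GFP-only controls.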